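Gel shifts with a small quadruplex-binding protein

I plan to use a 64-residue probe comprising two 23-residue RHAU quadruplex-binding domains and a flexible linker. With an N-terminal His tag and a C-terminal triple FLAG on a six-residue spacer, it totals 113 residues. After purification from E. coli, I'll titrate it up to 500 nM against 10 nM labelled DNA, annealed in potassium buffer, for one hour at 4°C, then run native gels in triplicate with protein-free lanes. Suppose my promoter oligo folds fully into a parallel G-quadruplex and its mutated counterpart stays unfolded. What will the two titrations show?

The promoter oligo should shift, and the mutant should show little or no shift. As protein increases, the free quadruplex band will fade and a slower complex will appear, probably reaching half-shift at roughly several to a few tens of nanomolar and near completion well before 500 nM. The mutant should continue to run as it does in its protein-free lane.

The RHAU segment recognizes the exposed terminal guanine tetrad of a parallel quadruplex. Two linked copies can engage both end faces, giving tight binding, while an unfolded strand offers no such surface. Potassium maintains the fold, and an hour should be ample for complex formation.

The tags and spacer might give pause, since the additions make up 49 of the 113 residues and triple FLAG is acidic. To change the outcome, though, they would have to block tetrad recognition or bind unfolded DNA themselves. They are flexible terminal extensions that leave both binding segments and their linker intact, and the negative charge of FLAG would, if anything, discourage nonspecific DNA binding. They could alter the complex's mobility or modestly affect affinity, but even a severalfold weakening would leave the transition within your titration.

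With DNA at 10 nM, the midpoint may partly reflect the amount of protein needed to occupy it, so use a quadratic binding equation if you fit the curve. Expect a clear, saturable shift selective for the quadruplex.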